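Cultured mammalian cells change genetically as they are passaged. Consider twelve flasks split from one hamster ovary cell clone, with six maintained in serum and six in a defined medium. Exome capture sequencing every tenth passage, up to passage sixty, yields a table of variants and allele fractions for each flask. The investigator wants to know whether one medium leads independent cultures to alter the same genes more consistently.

Make this comparison twice, with and without mutations found at only one sampled passage. Overlap between two flasks is measured by the Jaccard index, J = shared genes / genes mutated in either. Fleeting variants and miscalls private to one flask add only to the denominator, so the medium with more of them appears less consistent. An allele fraction cutoff admits any that briefly exceed it, and expected chance overlap is usually far too small for its subtraction to matter.

Discard ancestral, synonymous and low-frequency variants. Count each remaining mutation's detections within its flask, and only then assign genes. One gene list takes every mutation, while the other takes those detected at least twice, fixed or not. For each, find the difference between media in mean within-medium J, and test it by permuting flask labels.

Report both, resting conclusions about lasting change on the second. If the gap closes and the less consistent medium lost more genes, single detections probably caused it. Check those losses against capture depth and batch. Because sparse sampling can hide real adaptation, interpret the filter cautiously, and try restoring abundant variants first seen at passage sixty.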